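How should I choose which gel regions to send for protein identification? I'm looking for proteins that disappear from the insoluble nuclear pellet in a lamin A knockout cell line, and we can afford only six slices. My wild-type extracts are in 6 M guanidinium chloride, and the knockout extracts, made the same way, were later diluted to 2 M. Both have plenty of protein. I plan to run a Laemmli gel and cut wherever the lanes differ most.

Your guanidinium concentrations differ, so salt distortion could masquerade as biology. Bring both to 3 M by adding one volume of water to wild type and 0.2 volumes of 8 M stock to knockout. Boil in Laemmli buffer and load matched protein amounts without cleanup. Expect precipitate. When it has appeared at 80 V and the dye has entered the stacker, power down, flush the wells, and swap in fresh running buffer. Finish, stain, and excise three reproducibly different band pairs. Validation is sparse, so check whether guanidinium shifts or weakens known proteins.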